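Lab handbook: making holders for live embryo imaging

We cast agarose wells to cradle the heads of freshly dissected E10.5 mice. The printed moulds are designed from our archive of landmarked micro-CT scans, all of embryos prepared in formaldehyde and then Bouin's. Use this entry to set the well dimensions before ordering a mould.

1. Divide scan lengths by 0.735 before adding clearance. Bouin's can shorten heads by roughly a quarter, so allowing 10–20% leaves wells too tight.
2. Check dimensions against fresh, submerged embryos before ordering. Shrinkage findings vary by lab, and scaling assumes equal loss along each axis.
3. Use a separate factor for any formaldehyde–glutaraldehyde specimens, because they lose only about 2–8%.
4. Avoid tightly contoured wells with either preparation. Bouin's distorts heads, and even those that hold their size may deform while scanned in air.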